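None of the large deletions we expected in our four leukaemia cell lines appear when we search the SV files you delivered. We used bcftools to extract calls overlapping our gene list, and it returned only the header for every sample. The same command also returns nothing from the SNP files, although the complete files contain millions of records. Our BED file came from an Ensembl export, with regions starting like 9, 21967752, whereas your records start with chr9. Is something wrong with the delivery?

The empty results almost certainly come from a chromosome naming mismatch, and don't indicate a faulty delivery. bcftools treats 9 and chr9 as different sequences, so your regions match nothing, which is why the SNP files come back empty too.

Add the prefix to your BED file with `awk 'BEGIN{OFS="\t"} $2 ~ /^[0-9]+$/ {$1=($1=="MT" ? "chrM" : "chr"$1); print}' genes.bed > genes.chr.bed`, which also drops any header row. The input should be tab-separated, with chromosome, start and end as its first three columns. Ensembl exports normally use 1-based starts, so subtract one from each if you haven't already. Check also that the export and the VCF header refer to the same genome build, since a mismatch would silently search the wrong positions.

Then run `bcftools view -R genes.chr.bed sample.sv.vcf.gz` on the compressed, indexed file. Use -R rather than -T, because by default -T considers only a record's start position and would miss a large deletion beginning upstream of your gene. As a quick check, `bcftools view -H -r chr9:21900000-22100000 sample.snp.vcf.gz | head` should return records, unless that line has lost the whole region.

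Your example coordinate looks like CDKN2A, where deletions in leukaemia lines can extend for megabases. Events that large are sometimes reported as pairs of breakends (SVTYPE=BND) lying well outside the gene, or are missed by SV callers, particularly if they arise through an unbalanced translocation. If an expected deletion is still absent, open the BAM in IGV and compare coverage over the gene with the surrounding few megabases. A homozygous deletion will have almost no reads, while loss of one copy from two will give roughly half the depth.

If coverage drops without a matching call, send us the sample name and region so that we can review it with a depth-based copy number analysis. If coverage is normal where a deletion is well documented, check the line's identity by STR profiling.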